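A process driven past its optimum returns less product, and the shortfall is easily blamed on something else.

In rolling circle DNA amplification, incorporated uracil can be excised to make sites for a fluorescent dye. Abundant uracil gives more light early, yet very little gives more after a long incubation, probably because crowded dyes quench one another and loosen the duplex.

Frozen shrimp digestive gland releases its nuclei on thawing in buffer. The customary detergent can then ruin them, probably by attacking nuclei already exposed, and the poor harvest looks like incomplete release. The mechanisms differ, but both procedures lose output through overtreatment.

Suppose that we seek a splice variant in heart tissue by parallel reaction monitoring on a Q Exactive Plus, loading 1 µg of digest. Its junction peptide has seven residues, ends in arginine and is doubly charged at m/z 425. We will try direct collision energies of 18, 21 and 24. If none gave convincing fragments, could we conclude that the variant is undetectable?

All three trials cluster around one conventional intensity, so all could lie beyond the optimum, where extra effort costs product. Collision energy corresponds to the uracil or detergent, and missing fragments to the dim reaction or missing nuclei. A measurable variant could be written off. Unlike detergent, however, the energy cannot simply be omitted.

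Its best value has to be known from measurement. For short, doubly charged, arginine-terminated peptides on this instrument, it is usually 10–12, about half the 21 converted from the customary normalized setting of 27. Higher energies probably shatter the useful fragments.

Before interpreting a blank, inject synthetic peptide at 10, the lowest setting, and climb by 2 until fragment areas clearly drop. An uninterrupted decline places the maximum at the instrument limit. Then select a clean fragment in spiked heart digest, and rerun the unspiked tissue at that fragment's best energy.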